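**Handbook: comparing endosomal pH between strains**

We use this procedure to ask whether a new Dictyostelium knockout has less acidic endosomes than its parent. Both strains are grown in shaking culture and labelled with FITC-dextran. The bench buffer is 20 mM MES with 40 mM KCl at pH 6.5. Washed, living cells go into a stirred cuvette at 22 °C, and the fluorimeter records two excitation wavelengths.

Most people would wash the cells in the bench buffer and convert the fluorescence ratio directly to pH. That is the right approach here.

The KCl would be a concern if the vesicles were being isolated. Once released, they can clump and lose protons in more than about 25 mM monovalent ions, and ATP may not repair the loss. Such work calls for low-salt HEPES/Tris with 210 mM sucrose, although experience differs among labs and anyone isolating vesicles should compare both buffers. Our cuvette holds living cells, whose endosomes remain surrounded by cytosol with their pumps supplied with ATP.

1. Take both strains from exponential growth at similar densities, because growth state affects endocytosis.
2. Feed them 2 mg/ml FITC-dextran for two hours to fill the endocytic pathway. Keep some cells unlabelled as blanks.
3. Wash gently in the usual bench buffer, because dye left outside would report the buffer's pH.
4. Resuspend at equal densities and read each sample after the same short delay, since the label moves between compartments and is eventually released.
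5. Record emission at 518 nm with excitation at 494 and 450 nm. Subtract the blanks and divide the first signal by the second, which largely cancels differences in dye uptake.
6. Convert the ratios using FITC-dextran standards of known pH, read at the same settings. Treat values below about pH 5 cautiously, because fluorescein responds weakly there.
7. Spin down an aliquot and read its supernatant to confirm that little of the signal comes from escaped dye.
8. Repeat with independent cultures, so that day-to-day variation is not mistaken for a strain difference. Report each value as an average over the labelled compartments.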